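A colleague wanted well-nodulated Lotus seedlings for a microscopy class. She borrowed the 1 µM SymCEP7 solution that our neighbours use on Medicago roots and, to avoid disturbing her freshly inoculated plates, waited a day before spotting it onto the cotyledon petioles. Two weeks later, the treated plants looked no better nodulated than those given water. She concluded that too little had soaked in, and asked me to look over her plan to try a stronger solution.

She should go weaker and earlier. Shoot application skips the root's uptake barrier, and a root dose can backfire. Medicago petioles given 1 µM yield fewer, later nodules, whereas 100 nM does nothing detectable and 10 pM to 10 nM promotes. Lotus benefits from 10 nM too, although its inhibitory threshold is unknown. I recommend testing each decade from 1 pM to 1 µM against water, starting at inoculation. Only root treatment needs about two days' head start, but limited evidence suggests that even shoot treatment fails when begun a day late.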